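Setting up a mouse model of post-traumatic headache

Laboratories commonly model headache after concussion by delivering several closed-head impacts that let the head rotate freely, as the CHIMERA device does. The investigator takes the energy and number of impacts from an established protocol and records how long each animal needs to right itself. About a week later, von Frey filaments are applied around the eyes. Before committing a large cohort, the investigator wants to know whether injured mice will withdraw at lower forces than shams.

Declaring the model reproduced because the settings and righting times agree can promise allodynia that never appears. Impacts over bregma can lower periorbital thresholds clearly, while identical impacts about 5 mm farther forward leave them near sham. Righting is delayed similarly either way, because it reflects loss of consciousness, which can occur without trigeminal sensitization.

Placement therefore comes first.

1. Fix the head using external landmarks, center the piston over bregma, and ink the tip to verify contact.
2. Borrow expected effects only from protocols that strike the same site.
3. On a new rig, pilot sham, bregma and any alternative site at equal energy. Estimate the difference between sites with a confidence interval, and size the main experiment for the chosen site.
4. Confirm the phenotype with grimace scores around day five and trigeminal ganglion Egr1 around day seven. Brain glial markers are insufficient, since they can rise without allodynia.

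The evidence is thin, is confined to adult males, and defines no sharp boundary. Forward impacts might still cause spontaneous pain or changes on other days. Repeat the pilot when sex, energy or device changes.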